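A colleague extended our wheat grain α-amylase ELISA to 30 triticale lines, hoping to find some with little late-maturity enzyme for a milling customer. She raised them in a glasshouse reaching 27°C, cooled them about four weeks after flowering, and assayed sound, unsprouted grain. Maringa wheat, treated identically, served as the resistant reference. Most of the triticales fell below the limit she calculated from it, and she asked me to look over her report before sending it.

I told her that reading below Maringa may mean little here. Its resistance rests on an altered LMA-1 allele on chromosome 7B, and tall wheats of that kind can make the enzyme when cooling follows warm growth. Her limit could therefore be too generous, and without uncooled Maringa she cannot tell.

I recommended repeating the work with Hartog and Janz, wheats with a record of remaining low after cooling, along with susceptible tall and semi-dwarf controls. Each control needs cooled and uncooled replicates. If the two negatives hardly change while the cooled susceptibles stand clearly above them, she can take the logs of the cooled negatives' optical densities and set the limit three standard deviations above their mean. If either condition fails, the run needs repeating. Maringa should stay out of that calculation.

The evidence comes from wheat and is inconsistent between laboratories, so she should compare cooled with uncooled Maringa herself and validate the limit for triticale. Until then, the customer should not be told that any line is resistant.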